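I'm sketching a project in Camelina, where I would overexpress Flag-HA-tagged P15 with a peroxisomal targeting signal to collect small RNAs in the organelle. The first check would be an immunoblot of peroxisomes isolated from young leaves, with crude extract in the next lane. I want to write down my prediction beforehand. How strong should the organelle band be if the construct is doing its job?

I can't count on a strong one. In Arabidopsis this fusion can deliver RNA yet hardly show in peroxisomes, despite being abundant in extract. Whether Camelina does likewise is something I must check. I'll compare peroxisomes from plants with and without the signal, at similar marker levels, probing for a cargo present in both plants' total RNA. The fusion blot gets more protein than the marker blot. If I detect neither cargo nor fusion, I'll call import unproven. If cargo appears only with the signal, I'll keep the plants.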